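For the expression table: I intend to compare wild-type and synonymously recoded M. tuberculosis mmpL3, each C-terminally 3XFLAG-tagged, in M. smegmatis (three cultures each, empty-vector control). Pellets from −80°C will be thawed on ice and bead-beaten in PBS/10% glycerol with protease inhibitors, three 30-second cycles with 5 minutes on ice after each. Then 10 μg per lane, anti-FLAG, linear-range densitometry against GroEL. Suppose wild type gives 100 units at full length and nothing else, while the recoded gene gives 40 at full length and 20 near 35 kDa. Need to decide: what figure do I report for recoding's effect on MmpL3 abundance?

Let's start with what the 35 kDa band is. It carries FLAG, so it represents roughly the C-terminal third of a protein of about 100 kDa. If it broke off full-length MmpL3 during preparation, we would have had 60 units in the cells, and 40 would be an underestimate.

Could our handling do that? Thawing releases proteases, beating adds heat, and inhibitors are never complete. But both genes encode the same amino acid sequence, and both lysates get the same treatment. We would need a third of the recoded protein to be cut while the more abundant wild type yields no detectable fragment. Recoding could conceivably alter folding, but such selective cleavage in cold, inhibited lysate is unlikely. An origin inside the cell, through a new internal transcription or translation start, or possibly cleavage, fits better. In either case, that fragment isn't intact MmpL3.

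What else could the reagents do? PBS and glycerol won't solubilize a membrane protein, so some MmpL3 may stay with beads or debris, and boiling in sample buffer can aggregate it. Soluble GroEL wouldn't reveal either loss. Both versions should lose similar fractions, though, so our ratio survives. We should simply keep the membranes in the sample and warm it gently in SDS.

So we report full-length MmpL3 at 40% of wild type, normalized to GroEL, which is a 60% or 2.5-fold reduction. We list the 35 kDa band separately as a recoding-specific C-terminal product of undetermined origin, at 20% of the wild-type full-length signal.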